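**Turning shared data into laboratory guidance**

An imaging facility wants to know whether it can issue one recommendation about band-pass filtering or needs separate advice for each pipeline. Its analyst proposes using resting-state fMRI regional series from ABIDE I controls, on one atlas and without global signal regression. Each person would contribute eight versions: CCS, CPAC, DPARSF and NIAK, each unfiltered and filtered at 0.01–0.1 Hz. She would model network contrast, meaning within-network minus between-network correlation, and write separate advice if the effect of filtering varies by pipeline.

The recommendation depends on all eight versions being what their names say. In these ABIDE I files, NIAK's "filtered" series are not band-passed and are identical to its unfiltered ones. The other three pipelines do filter. NIAK therefore contributes a filter effect of exactly zero, which dilutes the average effect and creates a spurious pipeline-by-filter interaction. The facility could end up telling NIAK users that filtering makes no difference, on the strength of data that were never filtered.

The analyst should work through five steps.

1. For a few people, calculate max |filtered − unfiltered| over all regions and time points in each pipeline. Zero means that the option changed nothing.
2. Plot both variants' power spectra, taking the sampling rate as one divided by the site's repetition time. Look for an abrupt drop above 0.1 Hz. A preponderance of slow signal is not enough, since unfiltered scans have that too.
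3. Confirm across participants that NIAK's variants are identical and that neither shows the drop.
4. Fit contrast against pipeline, filtering and their interaction, with a random intercept for each participant, then refit without NIAK. Base the guidance on the refit. Examine individual networks as well, because in some of them filtering matters about as much as the choice among these three pipelines.
5. Compare all four pipelines separately, using only unfiltered series, and record the gap before and after this matching.

A reader might ask, "How far can I trust this repair, and what if NIAK still looks wrong?"

Dropping the duplicates removes their distortion of the model, and matching removes the confound. Neither restores NIAK's connectivity, whose contrast stays near zero in ABIDE I for reasons not yet identified. If filtered NIAK data are essential, first try filtering all four unfiltered sets identically yourself. To pursue the weakness, check region ordering and alignment, then change nuisance regression, high-motion frame removal, slice timing, intensity normalization and registration singly. Meanwhile, issue the guidance for CCS, CPAC and DPARSF.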